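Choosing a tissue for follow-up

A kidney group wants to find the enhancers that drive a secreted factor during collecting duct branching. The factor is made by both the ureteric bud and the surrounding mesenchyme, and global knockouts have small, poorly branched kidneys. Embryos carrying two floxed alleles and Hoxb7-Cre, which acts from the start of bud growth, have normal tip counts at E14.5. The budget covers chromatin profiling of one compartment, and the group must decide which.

The usual choice is mesenchyme, by elimination, but early Cre activity can leave enough intact bud cells to supply the factor. Before spending, quantify the floxed exon in bud cells sorted during branching, and cross in an independent bud driver. Even a later one may expose a defect. Until loss proves nearly complete, record only that tip counts were normal in this genotype at E14.5, and keep both compartments as candidates. Laboratories differ on how often drivers miss defects, so let your own deletion measurement guide the choice.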